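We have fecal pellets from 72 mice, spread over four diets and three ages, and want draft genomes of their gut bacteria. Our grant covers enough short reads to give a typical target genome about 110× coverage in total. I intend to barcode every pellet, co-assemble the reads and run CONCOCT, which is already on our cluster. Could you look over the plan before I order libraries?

Change either the number of libraries or the binner. Your plan gives about 1.5× per mouse. CONCOCT adds pseudocounts, takes logarithms and fits Gaussian clusters, and near zero coverage those profiles are distorted by sampling noise and the pseudocounts themselves. Short contigs and rare genomes suffer most.

To keep CONCOCT, sequence one mouse from each diet and age combination, giving 12 samples at about 9×. That is a starting point, not a known optimum. Co-assemble, but map each library separately, because differences between mice help distinguish genomes.

If you need organisms carried by only a few animals, keep all 72 and use a multinomial mixture, as in MetaGen, which benefits from extra samples:

1. Keep contigs longer than about 1 kb, and count the reads x_ij mapped to contig i from mouse j.
2. Treat each contig's counts as multinomial given their total. Genome k has weight π_k and sample proportions a_kj that sum to one.
3. Start K clusters by hierarchically clustering the 10–30% of contigs with the most reads, using cosine distance.
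4. Compute memberships q_ik ∝ π_k ∏_j a_kj^x_ij in log space. Update π_k ∝ Σ_i q_ik and a_kj ∝ Σ_i q_ik x_ij, normalizing each. Repeat until convergence, then assign each contig to its likeliest cluster.
5. Try several K and minimize BIC = −2 log L + K(P+1) log N, for likelihood L, P samples and N contigs.

Genomes whose abundances change proportionally may merge, and strains will separate only partly.

Evidence for this trade-off is mixed, and newer binners may suffer less. Before ordering, simulate a similar community at 110× divided among 5, 10, 20, 40 and 80 samples, and compare precision, recall and adjusted Rand index for each binner. Check the real bins for completeness and contamination with single-copy genes, and for taxonomic agreement where references exist.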